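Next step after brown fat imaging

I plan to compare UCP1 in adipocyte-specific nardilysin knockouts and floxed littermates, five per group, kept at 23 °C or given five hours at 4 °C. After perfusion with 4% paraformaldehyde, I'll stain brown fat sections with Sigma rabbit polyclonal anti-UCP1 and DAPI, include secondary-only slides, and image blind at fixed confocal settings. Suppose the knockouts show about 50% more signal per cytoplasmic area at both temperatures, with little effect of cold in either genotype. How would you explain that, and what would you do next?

Let's start with what the antibody sees. Secondary-only slides cover autofluorescence and secondary binding, but not a polyclonal primary recognising relatives such as UCP2 or UCP3. For those to create a 50% rise, though, they would need to contribute a large share of the signal and change with genotype. UCP1 is among the most abundant mitochondrial proteins in brown fat, and those relatives are far scarcer, so that is unlikely. A UCP1-null section would be a useful confirmation if we have one.

Now we look at the denominator. If knockouts have smaller lipid droplets, more of each cell's outline is filled with mitochondria, and that could noticeably brighten the average. Provided our cytoplasmic mask excludes droplets, most of this effect is removed. We can check droplet fraction in the same images, and a mitochondrial marker will tell us whether we have more mitochondria or more UCP1 in each.

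The small cold effect is what we should expect. Five hours can activate existing UCP1 and raise its mRNA, but the protein pool is large and turns over slowly, so substantial accumulation takes days. Also, 23 °C is already mildly cold for a mouse, so neither group starts unstimulated.

Our likeliest reading is that adipocyte nardilysin normally restrains UCP1 abundance, and losing it raises the baseline independently of acute cold. Next we would immunoblot brown fat for UCP1 with general and mitochondrial loading controls, and measure Ucp1 and Ppargc1a mRNA in the same groups. If message rises with protein, we pursue transcriptional control, including PGC-1α. If protein rises without message, we pursue translation or slower degradation in cultured brown adipocytes. Finally, we would measure noradrenaline-stimulated oxygen consumption and cold tolerance to learn whether the extra UCP1 gives extra heat.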